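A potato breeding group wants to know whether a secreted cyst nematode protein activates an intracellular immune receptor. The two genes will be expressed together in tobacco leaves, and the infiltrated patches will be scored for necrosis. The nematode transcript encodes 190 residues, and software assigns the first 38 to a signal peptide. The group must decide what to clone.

The 38-residue prediction is suspiciously long. Suppose recognition requires everything from residue r onward. Deleting k residues then works only if k < r, so a slight overshoot can erase necrosis. Yet k = 0 can also fail, because secretion may separate protein from receptor. Since r is unknown, k must be varied.

Obtain the entire coding sequence and test it beside deletions of 20, 26, 32 and 38 residues, adding a start codon before nucleotide 3k + 1. These lengths are only starting guesses. Reproducible receptor-dependent necrosis from any version supports recognition.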